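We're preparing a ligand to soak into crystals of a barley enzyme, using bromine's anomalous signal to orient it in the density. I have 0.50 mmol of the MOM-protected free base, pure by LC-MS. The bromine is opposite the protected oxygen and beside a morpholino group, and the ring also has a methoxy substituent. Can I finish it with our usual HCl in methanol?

Use HBr instead. On a ring this electron-rich, HCl can exchange your bromine label for hydrogen or chlorine. Bromine probably leaves reversibly, and a matching counterion lets it return without competition from chlorine.

Slowly add 0.15 mL of acetyl bromide, which reacts exothermically, to your compound in 5 mL of dry methanol at −60 °C. Stir for 30 minutes, then about 12 hours at room temperature. When conversion is complete, evaporate to collect the hydrobromide. Evidence is sparse, so try a little first, checking LC-MS for impurities 78 and 44 below the product's ⁷⁹Br ion.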